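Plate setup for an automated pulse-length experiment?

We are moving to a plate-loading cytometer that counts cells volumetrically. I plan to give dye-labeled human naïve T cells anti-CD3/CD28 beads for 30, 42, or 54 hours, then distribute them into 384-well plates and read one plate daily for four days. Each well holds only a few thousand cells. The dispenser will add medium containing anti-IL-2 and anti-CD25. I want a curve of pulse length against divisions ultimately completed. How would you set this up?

Put IL-2 in the dispenser reservoir along with both antibodies. Aim for final concentrations of 31.6 U/mL recombinant human IL-2, 5 µg/mL MQ1-17H12, and 1 µg/mL basiliximab in complete medium.

Your curve depends on the last plates, and with antibodies alone those small wells will hold too few living cells for a dependable mean. The added IL-2 is around three times what the antibodies can soak up, but in this combination it helps cells survive while leaving the division burst essentially unchanged. Don't count on that if you drop the CD25 blocker.

Here is how I would run it.

1. Start each pulse with one bead per cell and 100 U/mL IL-2. When it ends, take off the beads, wash twice, and get a baseline count.

2. Dispense equal cell numbers into the mixture above. For every pulse length, reserve some wells for antibodies alone and some for plain medium. The former test whether your supplement drives division, and the latter show what the cells' own IL-2 does.

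3. Export absolute live counts per generation every day. Have your script compute C_i = N_i/2^i, with N_i being the count in generation i.

4. Follow survival as ΣC_i over baseline and mean divisions as Σ(i × C_i)/ΣC_i. Plot the highest mean from the supplemented wells against pulse length.

5. Validate before scaling up, particularly for the 30-hour pulse. Only one lab's work supports these doses, and weaker stimulation or different antibodies could change the outcome. Compared with antibodies alone, you should see larger late cohorts, Myc dropping at a similar pace, and overlapping division curves for as long as both are measurable. Turn the IL-2 down if it adds divisions.

If you later compare survival between donors, look at the control wells too, since the mixture can mask differences in IL-2 secretion. When donors differ only in plain medium, check supernatant IL-2 and surface CD25 before interpreting it.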